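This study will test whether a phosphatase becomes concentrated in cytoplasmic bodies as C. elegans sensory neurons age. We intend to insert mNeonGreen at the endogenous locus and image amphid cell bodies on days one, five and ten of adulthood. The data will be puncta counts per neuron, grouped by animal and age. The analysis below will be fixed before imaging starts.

Each counted punctum will be a local build-up of fluorophore, which may reflect either the phosphatase or the tag's own behaviour. Free mNeonGreen produces foci in some young adult head neurons, and does so weakly even from a single copy. Monomeric EYFP remains diffuse there. Whether this holds for knock-ins or older animals is not established, so we will check both.

At every age, we will image each tag alone under the phosphatase promoter, at comparable expression and in the same neurons. We will score many cells, because foci occur in only some. Similar foci from free mNeonGreen will put the fusion counts in question but will not refute them.

We will also make a monomeric EYFP knock-in, confirm A206K, and use it for the main age comparison regardless of the control results. If puncta appear only with mNeonGreen, antibody staining of untagged animals will distinguish artefacts from real acidic compartments, where EYFP is quenched.

We will attribute an age trend to the phosphatase only if monomeric EYFP or staining reproduces the puncta.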